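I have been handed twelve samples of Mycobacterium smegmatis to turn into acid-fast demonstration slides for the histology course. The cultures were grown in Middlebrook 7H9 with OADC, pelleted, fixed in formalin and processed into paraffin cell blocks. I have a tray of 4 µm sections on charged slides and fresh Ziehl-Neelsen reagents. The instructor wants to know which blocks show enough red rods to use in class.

Do these need extra help staying on the glass? That problem arises when a drop of broth is dried and heat-fixed. Heated albumin holds the cells poorly, so such smears need UV-C afterward to survive staining.

My cells began in broth, but they are now in paraffin sections on charged slides. Nothing depends on a dried film of medium, so I have no reason to add UV. I will bake, dewax and rehydrate the sections as usual, stain them beside a positive control, and choose the blocks with plentiful red rods.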